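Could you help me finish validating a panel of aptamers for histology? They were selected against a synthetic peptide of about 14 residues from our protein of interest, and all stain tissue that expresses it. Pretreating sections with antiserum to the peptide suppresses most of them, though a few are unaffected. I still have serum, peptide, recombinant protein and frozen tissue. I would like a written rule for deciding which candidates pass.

Your rule should never fail a candidate solely because it stains through antiserum. A peptide that long can carry two epitopes, and the serum may recognise just one. Put the unaffected candidates on hold and proceed in this order.

1. Look for simultaneous binding. Coat protein A beads with the serum's antibodies, load half with 3 µM peptide, and wash. Add 1 µM candidate to each half, wash, elute and quantify by real-time PCR. Recovery from loaded beads divided by recovery from unloaded beads should clearly exceed that ratio for a suppressed aptamer.
2. Challenge the staining. Pre-incubate 250 nM candidate with a 50-fold molar excess of recombinant protein, and apply them together. Require a loss of signal that an unrelated aptamer does not show.
3. Pull down from homogenate with the candidate, and detect your protein by antibody blot.

Pass candidates that meet all three conditions. Treat failures with sound controls as more likely off-target. Experience with this approach is limited, so check your final choices on knockout tissue where it exists.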